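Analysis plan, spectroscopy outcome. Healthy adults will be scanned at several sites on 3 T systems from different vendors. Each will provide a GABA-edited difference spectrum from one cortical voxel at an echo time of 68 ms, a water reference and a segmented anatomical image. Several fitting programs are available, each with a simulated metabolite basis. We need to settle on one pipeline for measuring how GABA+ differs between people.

Pipelines will not be ranked by residual size. Macromolecules contribute about half the 3.0 ppm peak. If the basis lacks them, fitted GABA can widen over both them and a separate feature at 3.2 ppm, giving a clean residual but probably inflated estimates that follow individual differences less well.

1. For each vendor, we will overlay the mean data, components, baseline and residual. Fits will be set aside if GABA spreads over 3.2 ppm or the baseline rises beneath 3.0 ppm. Leftover peaks alone will not disqualify a fit.
2. We will refit with a stiff baseline and a two-proton macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum. After checking both components for spreading, we will report its sum with GABA.
3. Each pipeline's water-referenced estimates, without tissue correction, will be multiplied by the global median divided by their site median.
4. Because grey matter is richer in GABA, we will rank-correlate these values with grey matter fraction, excluding bivariate outliers, and bootstrap participants to identify clearly weaker pipelines.

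This correlation is only a proxy for accuracy, uncertain by roughly ±0.25 with 60 participants. If it is inconclusive, the overlays will decide.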